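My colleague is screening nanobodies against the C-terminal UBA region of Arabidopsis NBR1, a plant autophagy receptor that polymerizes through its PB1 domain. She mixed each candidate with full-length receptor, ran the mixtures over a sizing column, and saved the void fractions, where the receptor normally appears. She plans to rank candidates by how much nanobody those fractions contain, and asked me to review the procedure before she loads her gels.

This ranking could discard a strong binder. In the related receptor p62, a UBA nanobody can dismantle oligomers without any PB1 mutation, moving the complex well behind the void. That precedent is a single nanobody, so NBR1 needs checking directly. Repeat with excess binder, keep every fraction, and run an assembly-defective PB1 mutant and nanobody alone for comparison. Look for full-length receptor together with nanobody near the mutant's position. Score binding and preserved assembly separately, because a disruptive candidate later used in a degrader might remove only cargo that is already densely clustered.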